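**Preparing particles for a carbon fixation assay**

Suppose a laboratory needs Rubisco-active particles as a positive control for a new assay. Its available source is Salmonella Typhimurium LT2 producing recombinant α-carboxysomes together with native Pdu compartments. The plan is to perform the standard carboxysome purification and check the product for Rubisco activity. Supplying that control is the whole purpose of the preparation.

With this strain, a single purification misleads when it is used to judge everything the cells encapsulate. Each compartment's procedure recovers its own enzyme activity and none detectable from the other, so that question calls for both procedures and both assays. Here the laboratory wants only Rubisco-active particles, which the carboxysome procedure recovers from these cells. Missing the diol dehydratase activity costs nothing, because no conclusion about that enzyme will be drawn. Purify the carboxysomes as usual, collect the 40% sucrose fraction and confirm its Rubisco activity.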